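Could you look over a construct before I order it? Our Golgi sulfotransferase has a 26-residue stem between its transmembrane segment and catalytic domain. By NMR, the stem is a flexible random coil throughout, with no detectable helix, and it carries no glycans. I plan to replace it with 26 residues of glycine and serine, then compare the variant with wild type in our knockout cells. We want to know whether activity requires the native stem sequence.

Most people would start with a linker of the same residue count, and for your enzyme that is the right choice. It becomes misleading when the stem is helical. A helix covers about 1.5 Å per residue against 3.5 Å for an extended chain, so the replacement can be too long, and a series including a half-length linker is needed. Your NMR data show a stem that is already a flexible coil. Exchanging it for another coil of 26 residues keeps about the same reach, so order the construct as designed.

Express it alongside wild type in the knockout cells, with an empty-vector control. Measure the sulfated product in cells and divide lysate activity by enzyme abundance, counting any cleaved species likely to retain the complete catalytic domain. Confirm Golgi localization with compartment markers.

Wild-type performance would mean that the native sequence is unnecessary for activity at that expression level. If activity drops, examine folding and trafficking before assigning a role to particular residues, as you would for any defective mutant.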